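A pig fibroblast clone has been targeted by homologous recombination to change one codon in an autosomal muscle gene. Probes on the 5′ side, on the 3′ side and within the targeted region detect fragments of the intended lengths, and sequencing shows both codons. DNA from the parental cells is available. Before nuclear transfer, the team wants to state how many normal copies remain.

Let N and M denote normal and mutant copies. Replacement gives N/M, whereas tandem duplication gives N/(N+M). If the duplication extends beyond the diagnostic restriction sites, both genotypes yield identical fragment lengths and both codons. Their totals differ, however, at two copies versus three.

In digital PCR, a shared target beside the codon, divided by an unlinked reference, is proportional to that total. Parental cells have two copies, so:

Copies = 2 × (target/reference in the clone) ÷ (target/reference in parental cells).

Measure this first. Two supports one remaining normal copy, while three indicates an extra copy.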